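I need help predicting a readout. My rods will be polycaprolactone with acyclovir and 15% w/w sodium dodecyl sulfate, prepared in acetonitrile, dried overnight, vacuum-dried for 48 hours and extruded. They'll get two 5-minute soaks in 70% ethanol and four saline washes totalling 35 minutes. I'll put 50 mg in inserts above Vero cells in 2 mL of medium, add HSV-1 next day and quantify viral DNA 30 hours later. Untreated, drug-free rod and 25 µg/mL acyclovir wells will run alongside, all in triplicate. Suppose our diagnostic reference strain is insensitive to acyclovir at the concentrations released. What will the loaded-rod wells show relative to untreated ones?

Let's start with what else is in the rod. At 15% of 50 mg, we have 7.5 mg of SDS, which would give 3.75 mg/mL if it all entered 2 mL. Cultured cells are damaged at roughly 0.1 mg/mL, with some protection from serum, so we need only a few percent to escape.

Could the washes save us? They total 45 minutes and will strip SDS near the surface, but they would need to remove about 97% of it. That is unlikely from a solid polyester rod. The interior then leaches for a day before infection and 30 hours afterwards, and the insert lets dissolved detergent through. SDS also disrupts the HSV envelope, so even surviving cells may receive little infectious virus.

We should therefore expect far less viral DNA than in untreated wells despite the resistance, probably with a lysed or detached monolayer. The 25 µg/mL acyclovir wells should stay near untreated levels if the resistance covers that dose. Drug-free rods should cause a similar drop provided they contain the same SDS, whereas plain polymer blanks would falsely make it look like a drug effect.

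We should check viability in uninfected rod wells, then reduce, omit or pre-leach the SDS before interpreting antiviral activity.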